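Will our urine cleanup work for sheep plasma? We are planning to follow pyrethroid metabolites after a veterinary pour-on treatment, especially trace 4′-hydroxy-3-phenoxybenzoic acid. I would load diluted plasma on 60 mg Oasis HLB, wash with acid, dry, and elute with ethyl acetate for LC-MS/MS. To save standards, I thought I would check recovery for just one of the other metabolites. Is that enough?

No, measure your main target itself. From urine, that procedure delivers only about a tenth of the 4′-hydroxy-3-phenoxybenzoic acid, while most analytes come through well. Your stand-in could therefore look perfect and hide a serious loss. Bond Elut Plexa at 30 mg recovers this acid fully from urine.

Will sheep plasma behave likewise? My guess is that some of the gap could carry over, which is enough to justify trying both cartridges before buying in quantity.

Give each a reagent blank, a plasma blank and six portions of pooled plasma. Fortify three before extraction and the remaining three once eluted, before evaporating. Use twice as much wash and eluent on HLB to match its bed. Recovery in percent is 100 × the mean area of the first trio / the mean area of the second.

Put all your metabolites in the spike, because Plexa has weaknesses too, including losing most urinary 5-hydroxy-imidacloprid. Stay with HLB if plasma recovery is close to complete, and change to Plexa if it rescues a large loss of your main target.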